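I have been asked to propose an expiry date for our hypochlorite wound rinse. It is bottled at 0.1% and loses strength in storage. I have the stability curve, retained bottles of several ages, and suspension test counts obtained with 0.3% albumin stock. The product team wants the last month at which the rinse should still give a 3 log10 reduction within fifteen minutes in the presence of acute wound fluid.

The natural first move is to find the lowest passing concentration in the existing counts and read its age off the stability curve. That could give me far too long a shelf life. Sparse albumin spares chlorine that exudate's peptides would probably consume, inflating killing by up to several logs. Using albumin with erythrocytes could instead shorten the date needlessly.

I need a new threshold first. I will suspend the bacteria in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt at pH 7.2, then hold them for two minutes with an equal volume of 3 g/L albumin. Eight volumes of aged rinse bring this to 2 g/L peptone and 0.3 g/L albumin. I will neutralize after 1, 5 and 15 minutes, find the weakest rinse that reliably meets the target, and map that strength onto the curve with a margin.

This load is only lightly validated, so I will check borderline bottles against equally diluted acute exudate. The date will not establish performance in blood, biofilm or undiluted exudate.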